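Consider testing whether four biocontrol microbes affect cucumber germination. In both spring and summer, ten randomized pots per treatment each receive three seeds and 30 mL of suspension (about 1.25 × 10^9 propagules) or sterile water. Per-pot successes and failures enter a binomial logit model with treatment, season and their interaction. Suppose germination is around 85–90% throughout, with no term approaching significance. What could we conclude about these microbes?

Seeds sharing a pot may not germinate independently, as the binomial model assumes. With only three per pot, however, even a correlation of 0.2 would widen standard errors by just 18% or so, making the results less significant still. Less variation than assumed would narrow them, but there is little room for that when most pots already yield two or three seedlings.

We can conclude that none of the microbes detectably affected germination at this dose in either season. With 60 seeds per treatment, differences from the control have a 95% margin of roughly 12 percentage points, so substantial inhibition is unlikely, although small effects remain possible.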